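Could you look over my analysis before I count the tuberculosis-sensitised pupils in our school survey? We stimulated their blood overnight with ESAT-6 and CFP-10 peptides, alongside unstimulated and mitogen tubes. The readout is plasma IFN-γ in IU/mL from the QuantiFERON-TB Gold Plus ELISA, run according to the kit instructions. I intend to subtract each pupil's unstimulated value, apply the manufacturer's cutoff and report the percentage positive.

Your plan is sound. Subtraction can overcount sensitisation when thawed cells are stimulated overnight and scored on CD154 alone, whose high background leaves noise and non-specific signal behind. That evidence is thin and varies between laboratories, so anyone using CD154 should check it against donors of known release-assay status. You measured secreted IFN-γ with a validated release assay, and its cutoff was designed for subtracted values. Proceed as usual.

1. Confirm that each plate's standard curve passes the kit's quality checks.
2. Subtract the unstimulated, or Nil, value from both antigen tubes and the mitogen tube.
3. Call a pupil positive if Nil is at most 8.0 IU/mL and either net antigen value is at least 0.35 IU/mL and at least 25% of Nil.
4. Otherwise, call the result negative if Nil is acceptable and net mitogen is at least 0.5 IU/mL. The rest are indeterminate.

Report the positive proportion with a confidence interval, and list indeterminate results separately.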